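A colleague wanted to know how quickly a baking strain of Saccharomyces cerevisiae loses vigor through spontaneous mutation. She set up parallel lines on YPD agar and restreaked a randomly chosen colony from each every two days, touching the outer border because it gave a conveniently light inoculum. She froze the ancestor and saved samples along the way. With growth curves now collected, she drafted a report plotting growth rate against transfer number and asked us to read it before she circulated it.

The main difficulty is that every inoculum came from the border. Choosing the colony at random does not randomize the cells taken from it. The expanding border is thought to favor fast growers, so returning there at each passage may hide part of the loss she wants to measure. Moving to the center would risk the opposite error by favoring slower, more stress-resistant cells. The evidence for this is bacterial, and its genetic basis and magnitude in yeast are uncertain.

Her report should describe the existing lines as edge-picked and compare their survival under a stress, such as heat, with the ancestor's. For the estimate she wants, she should restart from the frozen ancestor and proceed as follows.

1. Mark a point on every plate before inoculating it, and later use the isolated colony lying closest.
2. At 48 hours, remove that colony in its entirety, border included, leaving adjacent colonies untouched.
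3. Vortex it in 1 mL of sterile phosphate-buffered saline until it is free of clumps. Complete collection and thorough mixing matter most, since together they make a cell's position irrelevant to its chance of being passed on.
4. Spread the suspension without delay, at a dilution worked out beforehand to keep colonies apart.
5. At intervals, plate serial dilutions to find N, the viable cells per colony. Count approximately log₂N generations for each passage, and plot growth rate against cumulative generations.

Keeping an edge-picked set alongside would show how much her original habit matters in this strain.

Faster mutants will still increase within each growing colony. To gauge that remaining bias, she should simulate growth to her measured N, draw one random founder, and repeat for her number of passages, both with and without mutations affecting growth. She can then compare mean fitness, variance among lines and the fraction of lines exceeding the ancestor with her data. Several combinations of mutation rate and beneficial fraction may fit, so she should report the compatible range and count mutations by sequencing.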